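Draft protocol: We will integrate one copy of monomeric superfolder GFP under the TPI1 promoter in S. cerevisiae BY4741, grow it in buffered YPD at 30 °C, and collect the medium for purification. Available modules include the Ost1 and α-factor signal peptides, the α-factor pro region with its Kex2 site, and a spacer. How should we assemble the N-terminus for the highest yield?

Comments: A parts collection invites picking a booster for every stage. But boosters can overlap, and one whose job is already done still changes how the product is handled later.

Here the overlap is at ER entry. The pro region's chief service to this GFP is rescuing posttranslational import, which cotranslational Ost1 bypasses. Combining them accelerates ER export and suits Pichia. Your strain, however, has normal Vps10 sorting, which for unresolved reasons takes more of the hybrid's product to the vacuole. The fuller assembly could leave you less to purify. Findings elsewhere are mixed and depend on the protein, so verify the choice as follows.

1. Join Ost1 directly to mature GFP, preserving signal peptidase cleavage. Leave out the pro region, Kex2 site and spacer.
2. Build the hybrid and the complete α-factor leader as comparators at the same locus.
3. Immunoblot matched amounts of cells and medium, and confirm processing by size or mass spectrometry.
4. Purify from the direct fusion unless a comparator gives more correctly processed protein.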